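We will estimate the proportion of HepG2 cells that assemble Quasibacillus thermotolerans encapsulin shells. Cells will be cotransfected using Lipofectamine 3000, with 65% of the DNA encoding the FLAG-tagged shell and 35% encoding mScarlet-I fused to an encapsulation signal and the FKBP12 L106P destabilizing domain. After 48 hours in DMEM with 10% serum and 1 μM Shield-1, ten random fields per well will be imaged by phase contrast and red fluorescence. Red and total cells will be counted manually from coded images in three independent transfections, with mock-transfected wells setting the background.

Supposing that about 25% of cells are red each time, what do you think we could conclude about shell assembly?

I need to ask whether a cell could be red without making shells. The reporter's logic is that the destabilizing domain sends free mScarlet to the proteasome, while encapsulated cargo is protected. Overexpression might let some free cargo escape, which would ordinarily be a background to measure.

Here, though, the medium contains 1 μM Shield-1, the ligand that stabilizes FKBP12 L106P, at a standard, essentially fully effective concentration. Free cargo will therefore accumulate throughout the 48 hours, and I would expect cargo-expressing cells to be red whether or not shells assemble. Mock wells cannot reveal this because they contain no mScarlet. Cotransfection makes it likely that most red cells also received shell DNA, but that says nothing about assembly.

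I would conclude only that about 25% of cells express detectable cargo, which is essentially the transfection efficiency. The same result could occur with no assembled shells at all. To estimate assembly, I would omit Shield-1 and set the threshold using cells given the same cargo dose with filler DNA replacing the shell plasmid, keeping Shield-1 wells as a positive control for expression. I would then confirm that shell-dependent fluorescence reflects intact particles by native gel or electron microscopy.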